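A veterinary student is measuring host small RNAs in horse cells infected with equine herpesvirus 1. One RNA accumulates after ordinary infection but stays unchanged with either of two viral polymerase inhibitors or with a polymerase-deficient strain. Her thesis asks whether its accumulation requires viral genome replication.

**How could this pattern arise without such a requirement?** Every treatment limits templates, lowering total viral RNA, which might itself drive accumulation.

**What should she add?** She needs an existing mutant that transcribes abundantly but cannot replicate for another reason, as ICP4-deficient HSV-1 does. She must verify both properties in her virus, comparing genome qPCR and viral reads per million spike-in reads across all conditions.

**What would settle it?** One confirmed nonreplicating inducer disproves a strict requirement. Negative results remain ambiguous unless viral RNA reaches the levels found in inducing infections.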